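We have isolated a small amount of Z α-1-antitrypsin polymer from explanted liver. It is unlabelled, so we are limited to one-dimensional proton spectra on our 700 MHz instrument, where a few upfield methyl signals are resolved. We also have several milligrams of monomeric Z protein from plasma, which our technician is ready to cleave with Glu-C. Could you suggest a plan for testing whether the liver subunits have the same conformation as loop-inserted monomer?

Please change the enzyme before committing that monomer. Your main reference should be made with chymotrypsin, which cuts at P1–P1′ and gives a complete inserted strand. Glu-C cuts four residues earlier, at P5–P4, and the shorter strand alters methyl shifts around the base of sheet A by anything up to about 0.3 ppm. With so few resolved signals, a couple of displaced peaks could persuade you that liver polymer has a distinct fold.

1. Test the digest on a small aliquot. Much of the antitrypsin will be locked in covalent complex, so use the recovery to decide whether you need more plasma protein.
2. Incubate bovine chymotrypsin with a roughly 1.5-fold molar excess of Z monomer overnight at 37 °C, then quench with a serine protease inhibitor cocktail.
3. Load the mixture onto an anion exchange column in 20 mM Tris, pH 8.0, and apply a gradient from 0 to 1 M NaCl. Pool only the free cleaved protein, judged by SDS-PAGE. Mass spectrometry can establish where it was cut.
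4. Match the samples as closely as possible. The variant is already right, but plasma and liver protein carry different glycans, so match the glycosylation if you can and report any remaining mismatch.
5. Acquire both spectra under identical buffer and temperature conditions. Warming to 328 K sharpens polymer signals.
6. Compare the proton positions of the upfield methyls, particularly those of valines 145, 173, 311 and 321.
7. If you can spare some monomer, digest it with Glu-C too. A discrepancy seen only against that sample is due to strand length.

The evidence for liver polymers is thinner than for heat-induced ones, because it rests on a handful of one-dimensional peaks. Step 7 lets you check which reference fits your own material. Agreement would support a fully inserted subunit, although it would not directly reveal the linkage.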